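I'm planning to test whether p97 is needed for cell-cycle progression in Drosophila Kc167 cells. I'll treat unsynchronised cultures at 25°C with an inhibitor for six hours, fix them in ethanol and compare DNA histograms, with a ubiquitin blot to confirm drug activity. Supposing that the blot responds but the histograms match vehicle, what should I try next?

Your readout counts how many cells occupy each state, whereas your question is how quickly they pass through. Occupancy depends on both arriving and leaving, so it can say very little about traffic. The bacterial protein ParB, for instance, closes like a clamp to load onto DNA, yet hardly any is caught closed inside cells, probably because it reopens so quickly.

Your states are G1, S and G2/M. If the drug slows passage through all three alike, each keeps its share of cells. You would conclude that p97 is dispensable, or raise a dose that was already stopping the culture.

In human lines, six hours of p97 inhibition appears to do just that: the histogram looks normal while cells scarcely advance. I can only suspect it in fly cells, so test it at your present dose. Before adding the drug, give EdU, starting with 10 µM for 30 minutes, and fix one sample. Wash the rest into inhibitor or vehicle. Collect at three hours, six hours and the time a pilot shows that controls finish S phase. Then compare DNA content in the undivided, labelled cells, and count those returning to G1. If controls move on while the treated cohort stays near its starting value, you have found a stall that the histograms concealed.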